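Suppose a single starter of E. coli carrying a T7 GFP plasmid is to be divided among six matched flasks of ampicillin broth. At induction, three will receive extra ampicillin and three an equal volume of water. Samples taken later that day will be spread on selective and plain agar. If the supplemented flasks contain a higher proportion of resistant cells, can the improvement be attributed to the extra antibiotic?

Start with what the plates count. A sample holds C viable carriers and F viable plasmid-free cells. Plain agar grows both, while suitable selective agar grows only carriers, so the colony ratio estimates R = C/(C + F).

That ratio can depend on how many empty cells enter from the starter, how often new ones arise, how fast each type grows, and what the drug does to them.

Changing a resistance marker could alter several of these at once. The difference R(new) − R(original) therefore cannot be assigned to selection until it has also been measured without antibiotic. Indeed, weakening β-lactamase expression in GFP-producing T7 cultures gives essentially the same gain with or without ampicillin.

Here, however, every flask receives the same construct from the same starter. The marker and the initial share of empty cells are identical, and any later systematic difference traces back to the addition. Thus R(extra drug) − R(water) already isolates the supplement's effect.

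Calculate that difference from the replicate flasks. If it is positive and clear of their scatter, credit the extra ampicillin. No further arm is needed.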